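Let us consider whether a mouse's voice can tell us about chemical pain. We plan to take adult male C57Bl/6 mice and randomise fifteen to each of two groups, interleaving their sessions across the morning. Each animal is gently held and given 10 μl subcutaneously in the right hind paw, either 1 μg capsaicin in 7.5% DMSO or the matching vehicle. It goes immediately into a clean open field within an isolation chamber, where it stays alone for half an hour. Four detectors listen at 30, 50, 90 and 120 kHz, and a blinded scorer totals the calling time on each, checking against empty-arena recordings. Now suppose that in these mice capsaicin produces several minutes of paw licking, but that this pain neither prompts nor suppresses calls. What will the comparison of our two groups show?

I'll follow one mouse through the session. He is picked up, held and pricked, and he may squeak, but that happens before recording starts. Seconds later he is alone in a clean arena. If he received capsaicin, his paw is already burning and he licks it for several minutes, so the immediate transfer catches the painful period. For the remaining twenty minutes or so he explores, grooms and rests, much like a control. He meets no female or fresh urine, the usual prompts for an adult male's ultrasonic calls, so I expect him to be mostly silent.

Could the restraint, needle and injected fluid distort the comparison? Both groups get all three, with the same DMSO, and their sessions are interleaved, so any shift in baseline is shared. To hide a capsaicin effect, handling would have to saturate or abolish calling, and on our supposition there is no effect to hide. It would not create a group difference.

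I also wonder about incidental noise, since a mouse licking his paw moves differently from one exploring, and empty-arena recordings contain no claw sounds. To separate the groups, those sounds would have to be scored as calls often enough to exceed the variation between mice. Licking is quiet and occupies a small part of the session, so that seems unlikely, though I would check any excess appearing on all four detectors at once.

I expect low, similar calling times in both groups at all four frequencies, with no reliable capsaicin effect, even in the first five minutes. That would mean calling in these bands does not report this pain under these conditions. Scoring licking on video would document that the capsaicin mice were hurting while their calling stayed unchanged.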